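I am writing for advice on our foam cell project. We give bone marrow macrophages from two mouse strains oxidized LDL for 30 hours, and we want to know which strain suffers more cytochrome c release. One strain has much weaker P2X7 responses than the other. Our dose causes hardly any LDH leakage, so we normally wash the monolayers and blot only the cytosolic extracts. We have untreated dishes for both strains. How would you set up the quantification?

Your strains differ in P2X7 activity, and macrophages have ample time to shed vesicles in 30 hours. In microglia exposed to amyloid β, that receptor appears to control the packing of cytochrome c into microvesicles, which can leave without LDH leakage. Your more responsive strain might therefore lose its signal into the medium and look falsely protected. The evidence is slight and may not carry over to foam cells, so check directly.

Base the comparison on what remains in mitochondria. Titrate digitonin for each strain, blot the mitochondrial fractions, and express cytochrome c relative to COX IV after confirming that this marker is stable. Divide each treated value by the same strain's untreated value, subtract from one and multiply by 100. Give the strain difference with a confidence interval across independent preparations.

Before washing, collect the medium. Recover detached cells at 800 × g and add them to the harvest, then sediment vesicles at 10,000 × g. Blot vesicles beside cytosol at equal cell equivalents. Describe the mitochondrial loss as release only if their gains account for it.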